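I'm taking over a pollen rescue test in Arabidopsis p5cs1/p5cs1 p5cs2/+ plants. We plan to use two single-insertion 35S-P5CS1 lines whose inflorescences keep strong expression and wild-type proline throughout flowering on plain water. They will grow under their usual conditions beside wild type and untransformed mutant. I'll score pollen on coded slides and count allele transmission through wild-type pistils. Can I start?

Judging pollen shape invites observer bias, but the coded slides deal with that.

The design also counts on a supply continuing until a late outcome is decided. Where it stops early, the experiment reports failure without ever having tried the treatment. With 35S-P5CS, that can happen around flowering, apparently through silencing, and floral proline slides to the mutant level. For such lines I would give 100 mM NaCl twice weekly from the onset of flowering, since it can restore proline where culling might leave me no plants.

For that false negative to arise, though, the flowers must actually run short. These lines maintain both expression and proline in the right organ, at the right stage, under the watering I'll use. Salt would have nothing to restore.

I'll sow as planned, water normally, and do the pollen counts and crosses as written.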